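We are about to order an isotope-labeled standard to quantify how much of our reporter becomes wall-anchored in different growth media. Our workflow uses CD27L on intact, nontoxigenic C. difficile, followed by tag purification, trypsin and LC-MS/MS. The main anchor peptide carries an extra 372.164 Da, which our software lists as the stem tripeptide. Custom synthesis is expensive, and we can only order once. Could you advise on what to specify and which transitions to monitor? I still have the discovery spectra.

Establish the residue order before you buy anything. Your software's tripeptide begins with L-Ala, as expected from an amidase, but CD27L digests of intact cells can give stems lacking that residue. Your analyte more likely has D-Glu first, meso-diaminopimelate (mDAP) second and D-Ala last. The two are isomers, so the wrong standard would pass a mass check yet fragment differently and possibly elute elsewhere.

First, search the discovery data again with position 1 optional. An alanine-free form at +301.127 Da would corroborate trimming.

Next, examine the main precursor's fragments. Glu loss of 129.043 Da, leaving y ions shifted by 243.122 Da, indicates Glu first, and loss of 89.048 Da indicates C-terminal alanine. Losses of 71.037 and 200.080 Da favor the software's version. Insist on several consistent ions that the reporter's residues cannot account for, since trimming has not been widely examined.

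Finally, confirm attachment through mDAP using threonine-containing y ions at +172.085 Da. Order the supported isomer, taking stereochemistry from known wall chemistry, and monitor its strongest order-specific fragments.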